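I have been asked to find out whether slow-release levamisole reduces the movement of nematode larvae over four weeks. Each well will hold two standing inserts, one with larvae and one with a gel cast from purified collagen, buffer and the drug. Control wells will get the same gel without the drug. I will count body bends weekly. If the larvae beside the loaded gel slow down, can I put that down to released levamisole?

I should compare body bends between drug and control wells and credit the slowing to released levamisole. The layout does remind me of larvae kept for weeks beside a collagen-based human skin model, which can become embedded in cells and matrix despite having their own standing insert. Labs differ in seeing that, so with living tissue next door I would check my own wells for separation. But my gel is only collagen, buffer and drug. It has no cells that could cross, and the drug-free wells account for the gel itself. I will run the comparison as planned.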